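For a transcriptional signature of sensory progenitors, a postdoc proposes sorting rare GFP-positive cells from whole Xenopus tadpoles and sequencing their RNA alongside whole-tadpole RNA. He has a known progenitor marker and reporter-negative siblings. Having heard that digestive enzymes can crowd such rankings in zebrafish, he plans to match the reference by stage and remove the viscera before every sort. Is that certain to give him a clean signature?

No. Both measures are sensible attempts, but neither guarantees it. In one zebrafish accessory-cell line, cells sorted at five days and compared on microarrays with mixed-stage larvae yield a list headed by pancreatic enzymes, with some genuine markers near ranks 100 to 150 or below. The culprit may be pancreatic cells passing the gate, or routine carry-over magnified by a younger reference. In sequenced tadpole cells, it is something to watch for.

Stage matching is cheap, and he should keep it. Dissection should wait for a pilot. He should sort transgenic and negative tadpoles with the same settings, then measure pancreatic elastase and his marker by qPCR in the collected material and in same-stage whole tadpoles. Should elastase be enriched, he can try narrowing the gate when siblings yield events, or removing viscera when they do not, keeping a change only if it lowers elastase and preserves the marker.

The recommendation is to run that pilot first, then annotate hits by tissue, sample at least 150 ranks deep, and build the signature on genes located in progenitors by in situ hybridization.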